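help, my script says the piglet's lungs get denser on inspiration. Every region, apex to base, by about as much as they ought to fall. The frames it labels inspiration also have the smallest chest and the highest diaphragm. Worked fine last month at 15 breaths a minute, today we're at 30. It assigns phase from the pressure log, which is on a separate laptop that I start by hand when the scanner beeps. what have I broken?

Your phase labels are almost certainly about half a breath out, because of the hand-started log. The smallest chest and highest diaphragm mark expiration, so the lungs are behaving normally. At 30 breaths a minute, a one-second offset swaps the phases completely. At 15, the same delay is only a quarter of a cycle.

To check, plot lung area and mean HU against time, with airway pressure overlaid. Area should peak and HU should bottom out near the end of inspiration. A constant shift means a start offset. If the mismatch grows through the run, check the frame interval and log sampling rate, and make sure 15 breaths a minute isn't hard-coded anywhere.

Today's data should be recoverable. Assign phase from lung area or diaphragm position, or shift the log to match that trace, separately for each run because your delay will vary. Don't just swap the labels, since the offset is unlikely to be exactly half a cycle. Recheck last month's results as well, because a smaller phase error can shrink the swing without reversing it.

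Next time, record the scanner's exposure signal alongside pressure, or start the log early and include a brief breath hold that shows in both. Use the fastest rotation available too, as a two-second breath blurs easily.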